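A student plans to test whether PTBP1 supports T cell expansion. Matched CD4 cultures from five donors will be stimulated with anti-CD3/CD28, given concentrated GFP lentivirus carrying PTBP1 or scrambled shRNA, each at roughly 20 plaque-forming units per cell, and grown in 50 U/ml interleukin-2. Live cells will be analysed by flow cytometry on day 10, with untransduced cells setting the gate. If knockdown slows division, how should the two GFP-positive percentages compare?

The GFP-positive percentage should be lower in the PTBP1 knockdown cultures than in the matched scrambled cultures on day 10.

Primary T cells are usually only partly transduced, even at a high nominal dose, so each culture contains GFP-positive and GFP-negative cells growing in competition. The vector integrates, and daughter cells inherit both GFP and the shRNA. With scrambled shRNA, the two populations should divide at similar rates, keeping the percentage roughly steady. With PTBP1 shRNA, the GFP-positive cells fall behind their untransduced neighbours and make up a shrinking share, even if their absolute number rises.

The effect compounds with time. As a rough illustration, suppose that both cultures start at 50% GFP-positive. If knockdown cells complete one fewer doubling by day 10, there will be one for every two untransduced cells, or about 33%. Two fewer doublings give 20%, while the scrambled culture stays near 50%. Activated CD4 cells in interleukin-2 divide enough times over this period for moderate slowing to produce such a gap.

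Could different starting transduction rates upset the comparison? To conceal a deficit of one or two doublings, the PTBP1 virus would have to begin at roughly 67% or 80% against the control's 50%. The viruses are given at the same dose to matched cells, and changing a short hairpin does not alter how a particle enters. Titration error could shift the size of the gap, but there is no reason here to expect such a large advantage for the knockdown virus.

Compared within each of the five donors, the knockdown culture should therefore have the smaller GFP-positive fraction, and the more division is slowed, the wider the gap will be.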